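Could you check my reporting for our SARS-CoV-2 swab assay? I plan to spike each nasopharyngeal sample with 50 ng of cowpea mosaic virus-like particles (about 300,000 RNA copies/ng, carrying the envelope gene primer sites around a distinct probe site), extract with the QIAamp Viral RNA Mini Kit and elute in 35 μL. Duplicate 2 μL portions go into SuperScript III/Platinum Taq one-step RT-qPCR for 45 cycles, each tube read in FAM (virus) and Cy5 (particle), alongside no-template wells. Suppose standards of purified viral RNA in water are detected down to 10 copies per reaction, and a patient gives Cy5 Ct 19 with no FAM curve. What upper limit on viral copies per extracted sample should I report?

The obvious calculation is 10 copies × 35/2, or 175 copies per extracted sample, assuming full recovery. But that borrows a detection limit measured in water, and your patient tubes also contain a control that uses the same primers. How much competition is that?

Fifty nanograms is 15 million copies, so up to roughly 860,000 enter each reaction, which fits a Cy5 Ct of 19. Ten viral copies would be outnumbered about 86,000 to one and would cross threshold some 16 cycles later, around cycle 35. By the mid to late twenties, though, the control will be depleting the shared primers and driving the reaction to plateau. Separate probes don't prevent that, and extra cycles won't rescue it. A sample well above 175 copies could therefore leave FAM flat.

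I'd cut the spike to roughly 100 copies per reaction, measure the detection limit by extracting known viral amounts in swab matrix with that spike present, and re-extract this patient's original specimen. The 175-copy limit doesn't hold, and this run supports no numerical replacement.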